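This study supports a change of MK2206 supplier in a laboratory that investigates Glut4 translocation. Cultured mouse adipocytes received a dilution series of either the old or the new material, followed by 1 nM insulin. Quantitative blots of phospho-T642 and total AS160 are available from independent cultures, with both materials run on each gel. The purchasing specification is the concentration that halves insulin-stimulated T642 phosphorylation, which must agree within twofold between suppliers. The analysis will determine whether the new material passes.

We will fit normalized phospho-T642/total AS160 against log concentration, accepting the material if the 90% confidence interval for the ratio of halving concentrations lies within 0.5–2.

Blots can prompt overdosing when they stand in for translocation, which may stop despite persistent phosphorylation. That use calls for functional titration and rescue with resistant Akt2-W80A. Evidence for the mismatch varies between laboratories, so anyone studying trafficking should check both readouts.

Here the specification concerns phosphorylation itself. The blots measure it directly, and the standard potency comparison is sufficient.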